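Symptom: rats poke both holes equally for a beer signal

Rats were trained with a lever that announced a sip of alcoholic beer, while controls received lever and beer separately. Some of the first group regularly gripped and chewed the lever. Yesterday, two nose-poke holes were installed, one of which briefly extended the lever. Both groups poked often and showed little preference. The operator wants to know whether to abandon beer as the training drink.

Keep testing until you have about four daily sessions. Reinforcement by an ethanol cue can be missing from the first test, surface in a later one and fade again.

1. Keep hole assignments and the cue schedule unchanged, and give no beer.
2. Identify sign-trackers, the lever-engaging rats, from training records. Plan to compare them with the remaining paired rats, since they may carry the whole effect.
3. For each day, subtract the controls' active-minus-inactive difference from that of the paired rats.
4. Fix comparisons before continuing, analyze group, hole and session jointly, and correct for multiple tests.

Restarting with brief habituation is no dependable fix, because the first test can still show nothing. Even if counts fall and then separate, masking by exploration remains unproven, as the rats may simply be learning slowly.

Findings vary by laboratory. Evidence for the delay comes from just one, while others commonly detect food-cue effects in a single session without describing habituation. Plot both holes by day to check what happens with beer.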